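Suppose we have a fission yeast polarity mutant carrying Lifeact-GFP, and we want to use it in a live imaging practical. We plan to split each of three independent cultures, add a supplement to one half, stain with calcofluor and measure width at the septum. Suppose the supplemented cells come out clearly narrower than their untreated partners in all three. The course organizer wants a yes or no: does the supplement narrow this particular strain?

A width measurement describes the strain you measured, including any reporter it carries. That can matter a great deal. In Schizosaccharomyces pombe hob3∆ at 30°C, cells carrying Lifeact-GFP have a milder shape defect. When the glutathione-degrading enzyme gene dug1 is also deleted, glutathione narrows untagged cells to roughly normal width, yet tagged cells show no visible change. The reporter may leave little to correct, or a change may escape notice without measurement. So before accepting that glutathione does nothing to shape, you measure untagged cells, with and without the enzyme, each against its own untreated control.

Now look at what we have supposed for our practical. The tagged cells get narrower. We are measuring them against untreated cells with the same tag, and the organizer is asking about that very strain. There is no missing response for us to explain. Even if the reporter changed the size of the effect, the answer for these cells would still be yes.

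We can therefore do the ordinary analysis. Keep the two halves of each culture in the same medium, at the same temperature, for the same time. Stain and image them alike, and measure across the septum by the same rule in every sample. Take the mean width for each half, and subtract the treated mean from the untreated mean. That gives you three differences, one for each independent culture. Report their average with a confidence interval, remembering that your replicates are the cultures, however many cells you measure in each.

Put the full genotype, including Lifeact-GFP, beside the result, so that everyone knows which cells it describes. You have no need to build extra strains for this question. With the clear narrowing we have supposed, tell the organizer yes, and use the supplement in the practical.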